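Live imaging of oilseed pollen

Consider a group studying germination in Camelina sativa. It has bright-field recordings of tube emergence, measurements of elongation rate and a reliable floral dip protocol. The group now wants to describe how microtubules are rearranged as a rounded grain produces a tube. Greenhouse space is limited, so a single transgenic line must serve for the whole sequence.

The grain is the stage that should decide the choice of reporter. Fluorescent tubulin serves well in somatic tissue, but in grains of Camelina's relative Arabidopsis it gives mostly uniform haze where antibodies reveal arrays. This holds even when a pollen isoform is placed under its own promoter in the corresponding mutant. Some fusions label tubes, which makes a good tube image a poor guarantee. The plus-end protein EB1 offers no solution either.

The better starting point is the microtubule-binding domain (MBD) of MAP4, which labels both stages in Arabidopsis. Fuse mCherry to its N-terminus, drive it with the LAT52 pollen promoter, and transform wild-type plants. Select a line of intermediate brightness with filaments in hydrated grains as well as tubes, and breed it to homozygosity. At such levels, Arabidopsis retains normal germination, elongation and fertility.

The evidence is limited, and experience varies among laboratories, so retest the reporter in Camelina. Measure those three traits, compare both stages with anti-β-tubulin immunofluorescence of untransformed pollen, and reject excessively bundled lines. Staining is essential because tubes can elongate almost normally without microtubules.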